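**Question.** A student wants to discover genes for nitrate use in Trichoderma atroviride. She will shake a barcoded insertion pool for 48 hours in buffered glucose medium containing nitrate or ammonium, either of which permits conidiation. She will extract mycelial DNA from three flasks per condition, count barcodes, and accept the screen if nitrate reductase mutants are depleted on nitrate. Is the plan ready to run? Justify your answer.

**Model answer.** The design treats a lineage's share of bulk material as its fitness, although that material does not divide into freely mixing units. In such populations, chance variation among founders can carry through to the end. Very large effects may remain visible while smaller ones are swamped.

The founders here are germlings, which grow into interconnected mycelium. This probably explains why the species gives replicate correlations of about 0.1 in liquid sugar screens, and the same trouble should be suspected with nitrogen sources. Nitrate reductase mutants have so strong a defect that they could pass her test anyway, leading her to trust a largely random list of new genes.

She should therefore revise the plan to run from spore to spore on agar, which gives correlations around 0.6 on sugars. Fresh conidia should supply a starting reference and inocula for otherwise identical nitrate and ammonium plates. After roughly 84 hours at 28 °C, she should extract DNA from each replicate's thoroughly mixed new conidia. A hit must be depleted relative to both the reference and the ammonium plates, since a general sporulation defect will appear on either medium. Before scaling up, she should check replicate correlations alongside her positive control.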